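Dear colleague,

A faint red halo can surround the cells expressing an mCherry reporter in a plant root. The protein is meant to stay in the endoplasmic reticulum, but some remains free, possibly through incomplete targeting, and slips next door. The neighbours then appear to have switched on the gene.

People who follow injected cells by PET meet something similar. Their cells carry a radioactive metal, which is released at death and collects in bone, so the scan suggests that cells have settled there. Neither label needs its proper carrier in order to be seen. Now for your plan.

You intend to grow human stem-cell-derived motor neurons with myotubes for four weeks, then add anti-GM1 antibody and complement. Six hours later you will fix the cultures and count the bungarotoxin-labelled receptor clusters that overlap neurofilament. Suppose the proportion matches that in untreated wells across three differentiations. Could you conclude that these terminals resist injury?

Your count lets the presence of a material certify the condition of a structure. Wherever material survives breakdown, such a test passes the wreckage too. Neurofilament is your mCherry or metal, and the continuous terminal is its carrier. In mouse diaphragm at this interval after anti-GM1, neurofilament can fragment without disappearing. I suspect your cultures could do the same, in which case you would be calling damaged terminals resistant.

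The PET workers can flush out released metal with a drug, but your fragments would sit within the terminal itself. Follow the botanists and examine the pattern. Compare pilot treated and untreated wells for breaks, following each through the z-stack, and settle your criteria. If fragments appear, choose at least 100 clusters per condition in each differentiation by bungarotoxin alone, and score them blind as normal, fragmented or absent. Base your conclusion on the percentage with continuous branches, and put every fragmented terminal among the injured.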